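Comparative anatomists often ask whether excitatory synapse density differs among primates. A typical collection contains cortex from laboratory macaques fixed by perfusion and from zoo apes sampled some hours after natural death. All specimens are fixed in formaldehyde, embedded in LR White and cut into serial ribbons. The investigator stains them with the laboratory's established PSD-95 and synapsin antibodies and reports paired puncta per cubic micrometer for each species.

A count of immunolabeled synapses depends on whether one particular antibody can bind its target in tissue with one particular history. Identical embedding does not guarantee this. The PSD-95 clone K28/43 labels mouse and surgical human cortex in resin but yields almost no specific signal in autopsy cortex, whereas K28/77, K28/74 and K28/37, from the same immunization, label all three. When species and manner of collection vary together, such a failure can pass for an evolutionary difference.

Sibling clones should therefore be screened on every kind of material in the collection, beginning with K28/77. The human evidence is scant, supplies no correction factor and cannot guarantee performance in other primates.

Titrate each candidate on serial 70 nm sections from several individuals per group, with synapsin and an independent PSD-95 reference antibody. Genuine puncta usually occupy successive sections, border synapsin and avoid nuclei. Omit lipofuscin. Rank candidates by reference-defined synapses detected per volume and by those synapses divided by all candidate puncta. Use a single clone across species, and verify lower densities with a second, remembering that agreement does not exclude postmortem effects.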